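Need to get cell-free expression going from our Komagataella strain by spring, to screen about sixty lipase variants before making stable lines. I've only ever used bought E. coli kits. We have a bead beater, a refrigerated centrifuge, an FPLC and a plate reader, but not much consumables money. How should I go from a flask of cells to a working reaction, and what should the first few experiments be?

I'd make a bead-beaten extract and feed it capped, polyadenylated mRNA. First, though, try your parent lipase in any leftover E. coli kit, which may be enough for ranking variants.

1. Grow 1 L in YPD to an OD600 of about 3 to 5, chill and harvest.
2. Wash in 30 mM HEPES-KOH pH 7.4, 100 mM potassium acetate, 2 mM magnesium acetate and 2 mM DTT. Resuspend at 1 mL per gram. Omit PMSF, which can inhibit lipases.
3. Beat with 0.5 mm glass beads for five 30 second bursts, icing between them.
4. Spin at 1,500 g for five minutes, then 8,000 g for ten. Keep half crude. Desalt the rest on G-25, pooling the richest fractions. Freeze aliquots at −80 °C.
5. Run 15 µL reactions at room temperature with 35 to 50% extract, 300 ng mRNA, 1 mM ATP, 0.2 mM GTP, 0.1 mM amino acids and either 20 mM fructose-1,6-bisphosphate (FBP) or 25 mM creatine phosphate with 0.2 mg/mL creatine kinase.

Start with luciferase, testing both energy sources in both extracts and titrating final magnesium (1 to 5 mM, up to 10 with FBP) and potassium (80 to 180 mM). FBP needs no purchased kinase and can yield more in crude extract, but desalting probably removes small molecules that glycolysis needs. Adopt it if it matches or beats creatine phosphate.

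Next, assay the parent lipase, without its signal peptide, on p-nitrophenyl butyrate against a no-mRNA blank, because extracts contain esterases. If it needs disulfides, lower the DTT and try a glutathione redox buffer.

If activity isn't clearly above background within six weeks, screen ordinary transformants in deep-well plates. Sixty is quite manageable.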